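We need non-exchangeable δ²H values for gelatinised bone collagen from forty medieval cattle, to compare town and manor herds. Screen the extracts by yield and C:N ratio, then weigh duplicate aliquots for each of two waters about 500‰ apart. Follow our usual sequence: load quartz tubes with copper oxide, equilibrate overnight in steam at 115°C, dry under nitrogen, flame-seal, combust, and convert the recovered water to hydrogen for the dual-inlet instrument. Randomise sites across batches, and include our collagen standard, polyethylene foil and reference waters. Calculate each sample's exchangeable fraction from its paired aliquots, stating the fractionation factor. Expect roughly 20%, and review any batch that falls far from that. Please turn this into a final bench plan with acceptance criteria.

With waters 500‰ apart, 20% exchange should separate my paired aliquots by about 100‰. Labelled water lingering on the copper oxide or quartz could supply part of that gap and pass for exchange. However, polyethylene has no exchangeable hydrogen, so foil taken through both waters would expose that carryover. Room moisture entering before sealing would narrow the gap, as would incomplete equilibration, and either should show in the collagen standard.

Water retained by the collagen itself would escape the foil check. It follows the labelled steam, though, so the paired calculation largely removes it if drying is consistent, and uneven drying should spoil the duplicates. The assumed fractionation factor could shift absolute values by several per mil or more, but should move both herds almost equally. Screening and individual exchangeable fractions address differing preservation, while randomisation keeps batch drift from resembling a site difference. I am fairly confident that the existing controls are sufficient.

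I will go ahead with the usual sequence, accepting extracts with yields of at least 1% and atomic C:N of 2.9 to 3.6. Forty cattle require 160 sample tubes, with each animal's four aliquots in one batch, sites randomised, and collagen standard and foil in both waters. I will load with copper oxide, equilibrate overnight at 115°C, dry under nitrogen, seal, combust, reduce the water and measure against the reference waters on the VSMOW-SLAP scale. As working limits, duplicates must agree within 3‰, foil within 3‰ between waters, reference waters within 2‰ of their assigned values, and the corrected collagen standard within 3‰ of its established value. I will calculate each exchangeable fraction and non-exchangeable δ²H using a stated factor of 1.08, reviewing batches that average outside 17 to 23%. Failed duplicates mean repeating that animal, and failed controls mean repeating the batch.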